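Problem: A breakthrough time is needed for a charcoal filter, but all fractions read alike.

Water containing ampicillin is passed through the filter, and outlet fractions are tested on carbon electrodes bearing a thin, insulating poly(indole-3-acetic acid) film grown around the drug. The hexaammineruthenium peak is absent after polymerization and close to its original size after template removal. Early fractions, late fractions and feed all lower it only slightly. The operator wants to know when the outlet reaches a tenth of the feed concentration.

Likely cause: The probe may be missing the binding. Extraction thins and opens the film until hexaammineruthenium reacts almost as it does on bare carbon. Filling the sites then makes little difference, however completely the film blocked it beforehand. Since even the feed barely registers, these readings cannot locate breakthrough.

Remedy: Measure the fractions again with a probe that the extracted film still hinders.

1. Change to 10 mM ferricyanide in phosphate buffer at pH 7.4. Accept the smaller peak on this anionic film, because the measurement depends on that suppression.
2. Try differential pulse voltammetry from +0.55 to −0.30 V versus Ag/AgCl, with 100 mV, 50 ms pulses at 20 mV/s. Read new imprinted and non-imprinted electrodes before and after coating.
3. Extract for 30 minutes in stirred 0.1 M NaOH. Longer treatment or methanol can weaken rebinding.
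4. Read I₀, and continue only if it has risen substantially while staying clearly below bare. If it recovers fully, try milder extraction. If it remains fully blocked, compare probes at all four stages, from bare to rebound.
5. Rinse with a fixed water volume, incubate in stirred, probe-free solution to a plateau (about 30 minutes), repeat the rinse and read I.
6. Compute S = (I₀ − I)/I₀. Verify that standards give a clear margin over the non-imprinted film, as support for ferricyanide comes from just one polymer and template pairing.
7. Calibrate both film types against log concentration, starting at 10–1000 nM and using a fresh film per measurement. Nearly equal slopes point to largely nonspecific binding.
8. Check blanks and spike recovery in filter effluent. Test any related antibiotics present, since similar side chains can bind too.

Convert S to concentration for the feed and each fraction, diluting into range as needed. Then interpolate the time at which the outlet-to-feed concentration ratio reaches 0.1.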